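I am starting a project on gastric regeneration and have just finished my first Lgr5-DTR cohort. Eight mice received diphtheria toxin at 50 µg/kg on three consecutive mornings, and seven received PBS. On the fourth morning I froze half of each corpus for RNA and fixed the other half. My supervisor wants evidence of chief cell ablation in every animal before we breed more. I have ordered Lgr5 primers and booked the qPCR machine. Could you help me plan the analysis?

The Lgr5 signal in a piece of corpus is roughly the number of expressing cells times the transcripts in each, and your treatment changes both. It kills chief cells, but their loss also raises stromal R-spondin 3 (Rspo3). Over three days, this appears to drive Lgr5 expression in surviving gland and isthmus cells. The compensation can be complete, so expect roughly PBS levels even after excellent ablation. An in situ probe would pick up those survivors too.

Your main evidence should therefore come from the fixed halves.

1. Stain them by immunofluorescence for gastric intrinsic factor (GIF) to identify chief cells, adding GSII lectin and Ki67.
2. Image the same corpus region in every mouse, and count GIF+ cells per vertically sectioned gland. Keep a separate column for GIF+GSII+ cells, which may be in transition or regenerating.
3. Compute each animal's depletion as 1 − (its GIF+ cells per gland ÷ the PBS group mean).
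4. Call ablation successful when basal GIF+ cells are nearly gone and the controls retain them. Use this cohort as a pilot to choose a cutoff, starting around 80–90%, since none has been validated.
5. Inspect the histology for missing chief cells, because a living cell can lose a marker. Nearby survivors should show more Ki67.
6. Use your qPCR booking for Gif, which should fall, and Rspo3, which should rise.
7. Keep the 24-hour harvest in future validation cohorts. Markers begin to return by day three, and the tissue can recover within a week.

Do not discard a mouse because its Lgr5 stayed level. Suspect failed ablation when its GIF+ cells are still in place.

Tell your supervisor that the data behind this expectation are sparse and that other groups report mixed results. Running your Lgr5 primers alongside and plotting the values against the cell counts will show what happens in your hands.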